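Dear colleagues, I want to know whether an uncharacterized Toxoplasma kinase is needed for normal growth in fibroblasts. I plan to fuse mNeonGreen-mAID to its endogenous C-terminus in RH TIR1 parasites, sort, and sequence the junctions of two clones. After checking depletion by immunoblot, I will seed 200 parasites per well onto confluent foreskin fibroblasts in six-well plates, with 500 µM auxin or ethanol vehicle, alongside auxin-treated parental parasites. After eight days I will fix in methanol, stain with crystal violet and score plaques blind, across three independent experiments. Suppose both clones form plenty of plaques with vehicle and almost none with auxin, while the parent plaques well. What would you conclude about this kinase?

A tagged parasite landing on the monolayer has to invade, divide, exit and reinvade several times before we can see a plaque. With auxin present, TIR1 should direct its kinase for destruction, typically within hours. The first invasion may therefore happen with some kinase remaining, but later rounds will not, and those rounds build the plaque.

Could the parasite be suffering from the treatment itself? Eight days in 500 µM auxin is a long exposure for both parasite and fibroblast. However, the TIR1 parent experiences the same exposure and plaques well, which argues strongly against general toxicity or an unsupportive monolayer. Auxin might lose some activity over that time, and a little kinase might escape degradation, but both would tend to restore growth. Neither explains the disappearance of plaques.

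We should also consider the burden of the tag. A bulky C-terminal fusion could partly impair the kinase, yet both clones plaque plentifully with vehicle, so the fusion supplies enough function and the inoculum is viable. An unrelated mutation would have to cause auxin sensitivity in both clones, which is much less plausible than the depletion we have confirmed at a sequenced locus. Degradation could conceivably take a tightly bound partner along with the kinase, but nothing here suggests that, and it is a remote risk for this modest claim.

What remains is the meaning of an empty well. Parasites that are dead, dividing slowly, trapped inside cells or unable to reinvade can all fail to clear a visible patch. The assay does not distinguish these fates, but each is a failure of normal growth, which is the question asked.

I would go ahead as planned and conclude, with high confidence, that this kinase is needed for normal tachyzoite growth in fibroblasts under these conditions. The affected step, and whether catalytic activity is required, remain open.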